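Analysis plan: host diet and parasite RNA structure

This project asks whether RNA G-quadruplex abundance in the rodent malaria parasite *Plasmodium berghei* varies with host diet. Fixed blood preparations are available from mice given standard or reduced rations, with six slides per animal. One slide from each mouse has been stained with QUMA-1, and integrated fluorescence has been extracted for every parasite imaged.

The primary outcome will be RNase-sensitive, DNase-resistant fluorescence, reported as candidate RNA quadruplex signal.

Integrated fluorescence alone is unsuitable because the dye's preference for RNA in human cells cannot be assumed here. In fixed *P. falciparum*, a large share of staining appears nuclear and DNase-sensitive, and only a portion responds to RNase. *P. berghei* has a similarly A/T-rich genome, so its totals may also exaggerate RNA. The evidence is sparse and concerns another species, so we will establish the source directly and apply no borrowed correction.

**Digestion.** Each animal's five remaining slides will be permeabilised and assigned to buffer only, DNase at about 0.12 U/µl, RNases A and T1, combined digestion, or unstained background. Incubations will last one hour at 37°C.

**Staining.** All except the background slide will receive 1 µM QUMA-1 and DAPI. Persistent nuclear DAPI after DNase will mark a digest as incomplete.

**Measurement.** Nuclear and cytoplasmic intensities will be recorded separately where resolvable, using constant acquisition settings. Comparisons will be made within developmental stages, since a diet that shifts maturation would also shift DNA content.

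**Source check.** Each enzyme's approximate sensitive fraction will be calculated per animal and stage:

Sensitive fraction = (buffer-only − digested)/(buffer-only − unstained)

Fluorescence remaining above background after combined digestion will be flagged as possible nonspecific binding or incomplete digestion.

**Interpretation.** A dietary difference will be provisionally assigned to RNA only if it persists after DNase and is lost after RNase. If the controls fail, we will report dye intensity, state that DNA may contribute substantially, and reach no conclusion on RNA quadruplex abundance. No outcome will be presented as a measure of folding in living parasites.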